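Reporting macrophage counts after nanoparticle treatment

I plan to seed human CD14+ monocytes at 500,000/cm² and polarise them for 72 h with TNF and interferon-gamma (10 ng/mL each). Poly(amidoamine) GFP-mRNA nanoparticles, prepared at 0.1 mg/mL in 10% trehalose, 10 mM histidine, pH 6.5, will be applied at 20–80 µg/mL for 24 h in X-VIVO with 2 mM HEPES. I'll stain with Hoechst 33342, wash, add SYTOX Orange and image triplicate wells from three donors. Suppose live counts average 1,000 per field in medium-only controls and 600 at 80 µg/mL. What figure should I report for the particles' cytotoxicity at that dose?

Let's follow a macrophage into the top-dose well. Our stock is 100 µg/mL, so reaching 80 µg/mL makes the liquid 80% formulation buffer and only 20% medium. The cell moves abruptly into 8% trehalose and 8 mM histidine, while its control neighbour stays in complete X-VIVO.

Osmotic shock is unlikely to matter much, because 10% trehalose is roughly isotonic. However, sodium falls to roughly 30 mM, and calcium, magnesium, glucose, nutrients and bicarbonate all fall fivefold. Within minutes, the cell's ion gradients are disturbed, and in the CO2 incubator the pH settles in the upper sixes. Over the next 24 hours, this activated, glycolytic cell and its crowded neighbours draw on a fifth of the fuel and release acid into weakened buffering. It may die or loosen its grip, in which case our wash removes it before SYTOX can tell us which happened.

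Could that cost 400 cells in every 1,000? It plausibly could, given such a large change for a whole day. The buffer fraction also rises from 20% to 80% with dose, so a tidy dose response would not implicate the particles.

We therefore cannot report 40% particle cytotoxicity. We can report 40% fewer adherent live cells after particles plus vehicle, relative to medium alone. To find the particles' share, we need matched vehicle at each dose, then calculate 100 × (1 − treated/vehicle) per donor. A vehicle count of 600 would mean no added loss, while 900 would mean 33%. Better still, we can concentrate the stock, keep vehicle low and constant, and image before washing.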